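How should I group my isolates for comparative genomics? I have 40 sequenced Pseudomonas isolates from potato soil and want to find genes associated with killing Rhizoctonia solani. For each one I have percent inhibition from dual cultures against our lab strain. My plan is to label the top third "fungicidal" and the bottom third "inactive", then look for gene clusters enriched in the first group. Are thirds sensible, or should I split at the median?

Neither cutoff gives you the trait you want. Strong inhibitors can leave the fungus fully alive, and weak ones can lyse it after it has spread. Both groups could contain killers, which would blur any genetic association. Measure survival before assigning labels.

Rerun the cocultures in triplicate against two or more Rhizoctonia strains, because an isolate may kill only one. Include the fungus alone and beside a non-antagonistic bacterium, which shows how much growth is lost merely to having company. Score inhibition before controls fill the dish.

Next, transfer a standard plug of mycelium from the same position on every plate to fresh agar, avoiding the bacteria. When the fungus-only plugs are growing well, compute vitality = 100 × treated regrowth/control regrowth, with the plug subtracted. Consistent zeros suggest killing, and values around 100 indicate recovery. Flag any plug carrying Pseudomonas, as it may just be suppressed.

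Run your associations on vitality and inhibition separately, strain by strain. If you later choose isolates for potato trials, use both traits, since killers have not been shown to protect crops better.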